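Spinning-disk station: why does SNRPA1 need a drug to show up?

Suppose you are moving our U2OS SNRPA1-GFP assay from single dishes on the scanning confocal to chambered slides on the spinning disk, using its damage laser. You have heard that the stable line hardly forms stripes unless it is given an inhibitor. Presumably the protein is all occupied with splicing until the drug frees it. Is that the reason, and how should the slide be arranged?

The effect is known, but its cause is unsettled. The stable fusion shows little or no recruitment, and inhibiting transcription or splicing reveals it, as does transient expression. Drugs might release protein from splicing, while extra expression might provide spare molecules. Alternatively, drugs and transfection stress might create more binding sites at the lesion. The procedure is the same in either case.

1. Assign chambers to vehicle, 50 μM DRB and 100 nM spliceostatin A. This matters most, because vehicle alone would make a recruitable protein look unresponsive.

2. Set up matching chambers of GFP-only cells. GFP itself is not recruited, so these tie any stripe to the SNRPA1 portion.

3. Time each addition to fall one hour before that chamber's irradiation. Dosing the whole slide together can leave the last chambers exposed far longer. Prolonged DRB reduces RAD51, and two days in spliceostatin A induces γH2AX.

4. Save an image of each nucleus before damage. It supplies the baseline and records the expression level.

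5. Use one laser setting for all chambers and acquire immediately after firing, so that differences do not come from dose or timing.

6. Subtract background and compute R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)], which allows for overall fading. Read values above one as recruitment and below one as exclusion when they lie outside the noise of undamaged regions.

7. If no chamber responds, check for damage with γH2AX and express the fusion transiently at about two to four times the stable level. Use this route too when you need a stripe without drugs.

8. Write down the condition that produced the stripe, since the images demonstrate neither release from spliceosomes nor normal accumulation of native SNRPA1. For a stripe found only in the drug chambers, enter "inhibitor-dependent recruitment of SNRPA1-GFP" in the run record.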